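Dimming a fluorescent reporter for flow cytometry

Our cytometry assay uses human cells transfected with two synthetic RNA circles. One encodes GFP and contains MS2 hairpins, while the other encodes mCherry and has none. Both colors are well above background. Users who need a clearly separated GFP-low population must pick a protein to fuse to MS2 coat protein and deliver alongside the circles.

1. Try CNOT7 and DCP1A before YTHDF2. They can repress circles roughly tenfold despite the missing tail and cap, while YTHDF2 may not even halve output.
2. Do not choose by enzyme activity. Inactive CNOT7 still represses, and the decapping enzyme DCP2 is a poor bet.
3. Cotransfect each fusion as capped, tailed mRNA. At 48 hours, divide median background-corrected GFP/mCherry by the value with a neutral coat protein fusion, and keep the strongest repressor.
4. Verify steady mCherry and hairpin dependence, because these expectations rest on limited luciferase evidence.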